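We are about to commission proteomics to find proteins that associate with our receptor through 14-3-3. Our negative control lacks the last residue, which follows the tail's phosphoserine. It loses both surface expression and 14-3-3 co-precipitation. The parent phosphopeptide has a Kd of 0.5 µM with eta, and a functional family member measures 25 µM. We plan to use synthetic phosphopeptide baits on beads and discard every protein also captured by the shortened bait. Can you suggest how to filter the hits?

Change the control before choosing a filter, because the shortened bait will probably capture 14-3-3 and make you discard real hits.

In cells, this deletion can impair phosphorylation as well as binding. Occupancy follows roughly f × P/(Kd + P), where f is the fraction carrying phosphate and P is the concentration of partner in excess. Two partial defects can erase the signal. On your beads, synthesis restores f to nearly one.

1. Estimate the shortened bait's Kd by multiplying its parent's by 3 to 25. That gives about 1.5 to 13 µM, tighter than your functional family member. Pull-downs can detect binding in this range. Few motifs underpin the multiplier, so verify it before paying for proteomics.

2. Titrate 10 nM of each labelled phosphopeptide with eta from 1 nM to 100 µM, including unphosphorylated controls. Fit signal = baseline + amplitude × P/(Kd + P), then sample more densely around the Kd.

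3. Measure phosphorylation of both receptor constructs separately from binding. Use brief kinase reactions, then phosphate-affinity gels of cell extracts with phosphatase-treated and serine-to-alanine controls. If the mutant binds at least as well as the family member, its phenotype needs an explanation beyond affinity.

4. Use unphosphorylated parent peptide as the negative bait, and confirm by blotting that it captures little 14-3-3. Keep the positive bait synthetic, since a kinase could add an inhibitory phosphate at a neighbouring site.

5. Add a condition in which the phosphorylated parent bait meets lysate containing an unrelated peptide that blocks the 14-3-3 groove. This helps distinguish dependence on 14-3-3 from dependence on phosphate, which can itself exclude partners such as COPI.

6. Retain proteins reproducibly enriched over the unphosphorylated bait and reduced by the competitor. Do not exclude any for binding the deletion.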